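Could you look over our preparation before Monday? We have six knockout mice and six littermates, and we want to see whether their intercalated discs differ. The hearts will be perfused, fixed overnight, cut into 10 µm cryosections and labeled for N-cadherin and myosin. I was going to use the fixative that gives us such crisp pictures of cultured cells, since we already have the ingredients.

Use plain 3% glyoxal: 3.75 mL of 40% stock plus 46.25 mL PBS. Glyoxal recipes for cultured cells contain acetic acid and often ethanol, and you should omit both. In heart, as little as 0.8% acid can reduce N-cadherin signal-to-noise severalfold, leaving it no better than overnight paraformaldehyde (PFA). Record the pH, clear the left ventricle with PBS, perfuse the fixative and immerse overnight at 4°C. The evidence is thin, so first compare peak-to-valley intensity on spare tissue against brief and overnight PFA. Treat any additive as something to test separately.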